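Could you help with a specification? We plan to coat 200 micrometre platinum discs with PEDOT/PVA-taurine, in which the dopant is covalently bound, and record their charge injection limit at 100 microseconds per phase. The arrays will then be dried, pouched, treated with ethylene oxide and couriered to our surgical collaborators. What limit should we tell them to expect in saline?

You can set aside dopant washing out, since yours is anchored to the hydrogel. However, you would be quoting a number obtained partway through production. Securing one ingredient doesn't protect a whole material from later treatment, so such numbers can go stale. Your remaining treatments are drying and gas sterilisation, and the limited evidence on this coating points downward. The gas may react with linker amines, but that is unproven. Quoting the fresh value would probably promise too much charge.

Tell them to expect a lower limit, though still well above bare platinum. No general percentage is established, and an unchanged charge storage capacity won't show that you have escaped the loss. Keep back some sterilised, aerated arrays, rehydrate them completely and repeat your pulse test identically, to −0.6 V polarisation against Ag/AgCl. Put those values and their spread in the specification as the pre-implant baseline.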